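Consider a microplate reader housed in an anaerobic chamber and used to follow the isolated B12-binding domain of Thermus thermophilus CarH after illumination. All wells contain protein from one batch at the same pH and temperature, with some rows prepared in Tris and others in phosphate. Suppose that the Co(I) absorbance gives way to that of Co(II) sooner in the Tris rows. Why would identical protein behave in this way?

The lifetime of Co(I) in this domain depends on its buffer. Decay is faster in Tris, where the wild type converts fully in approximately an hour at room temperature. The reason is unresolved: Tris may react with Co(I), or phosphate may stabilise it within the protein. The plate comparison cannot distinguish these possibilities. It does show why even a reproducible rate cannot be credited wholly to the protein or to stray oxygen. To prolong Co(I), exchange thoroughly into phosphate before illumination, exclude oxygen, and state the buffer conditions with each lifetime.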